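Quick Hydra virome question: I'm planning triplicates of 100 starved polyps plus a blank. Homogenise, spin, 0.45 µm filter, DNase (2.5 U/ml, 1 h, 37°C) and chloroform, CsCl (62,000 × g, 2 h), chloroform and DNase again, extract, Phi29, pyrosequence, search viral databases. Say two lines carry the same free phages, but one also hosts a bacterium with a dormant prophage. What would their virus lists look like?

The lists should look essentially the same, with the shared free phages in both and the dormant prophage missing. Read proportions will wobble between replicates, especially after Phi29.

Your prep selects DNA packaged in particles, whereas a dormant prophage is just a stretch of bacterial chromosome. The spin and filter remove nearly all the cells carrying it.

Could enough chromosomal DNA get through to put it on the list anyway? It would have to survive DNase, follow the virions through CsCl, and then survive a second digestion after chloroform has disrupted any protective membranes. Traces of bacterial or Hydra DNA may persist, but a prophage is only roughly 1% of its host's genome, so it would be a small fraction of an already small residue. That might give a stray read, but hardly a convincing extra virus.

If the prophage did induce and release enough particles, it could appear as a real member of the virome. While it stays dormant, you'd need to sequence the bacterial fraction to see the difference between the lines.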